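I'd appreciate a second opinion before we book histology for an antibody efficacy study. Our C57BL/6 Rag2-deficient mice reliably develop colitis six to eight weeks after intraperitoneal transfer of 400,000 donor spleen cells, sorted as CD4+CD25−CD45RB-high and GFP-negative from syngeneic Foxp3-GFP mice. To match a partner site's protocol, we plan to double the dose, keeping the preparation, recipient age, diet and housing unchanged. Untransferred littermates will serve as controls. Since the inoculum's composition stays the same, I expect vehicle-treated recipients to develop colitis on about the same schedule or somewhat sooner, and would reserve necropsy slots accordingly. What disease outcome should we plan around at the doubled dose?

Colitis in this model requires transferred naive cells to expand in a lymphocyte-deficient host, respond to intestinal microbes and become inflammatory without adequate regulation. An unchanged composition does not guarantee an unchanged outcome, because some of those steps depend on absolute cell number.

One possibility is that doubling the inoculum carries over enough regulatory cells to suppress disease. Here, selection for CD25-negative, CD45RB-high cells is reinforced by exclusion of Foxp3-GFP-positive cells, which removes even regulatory cells lacking CD25. Twice a very small residue should remain small, and its ratio to pathogenic precursors will not rise. Some naive cells will acquire Foxp3 after transfer, but that also happens at the present dose without preventing colitis.

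A second possibility is that more cells compete for antigen and cytokines, restraining the expansion that drives disease. That is a consideration for much larger transfers, but 800,000 cells still leaves the host profoundly lymphopenic and lies within the range of several hundred thousand to a million commonly used to induce colitis.

Conversely, disease might arrive so early that the booked slots miss it. Yet a twofold increase amounts to only one extra cell division, while priming, gut recruitment and tissue injury take weeks. The time to disease is therefore unlikely to halve. Microbiota can shift timing considerably, but these mice remain in the same housing on the same diet, and adopting the partner's dose does not import the partner's flora. Syngeneic donors also make graft-versus-host disease an unlikely alternative cause of illness.

With fairly high confidence, the outcome to plan around is typical colitis in vehicle-treated recipients at about six to eight weeks, possibly somewhat sooner, with untransferred littermates remaining healthy. The necropsy and histology slots can be reserved as proposed.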